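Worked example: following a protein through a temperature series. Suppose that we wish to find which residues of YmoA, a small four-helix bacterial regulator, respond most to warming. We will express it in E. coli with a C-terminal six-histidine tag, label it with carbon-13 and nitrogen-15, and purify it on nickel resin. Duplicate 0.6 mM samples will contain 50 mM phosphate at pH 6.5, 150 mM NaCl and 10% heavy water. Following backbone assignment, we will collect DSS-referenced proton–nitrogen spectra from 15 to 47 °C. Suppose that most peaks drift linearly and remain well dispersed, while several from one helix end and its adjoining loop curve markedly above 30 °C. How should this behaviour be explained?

I expect amide protons in an unchanging fold to drift linearly by roughly 2 to 8 ppb per degree, or 0.06 to 0.25 ppm across this series. Curvature suggests an additional, temperature-dependent population exchanging quickly enough to give averaged peaks.

Could that be global unfolding? With an illustrative shift difference of 0.5 ppm, a 10% alternative population adds 0.05 ppm, which is easily seen. Global unfolding on that scale would bend peaks across all four helices, or weaken them and add poorly dispersed peaks if exchange were slow. Mostly linear, dispersed peaks argue against both this and a misfolded preparation.

I also wonder about protonation. The tag supplies 3.6 mM histidine against 50 mM phosphate, whose pH moves only about 0.1 unit, so buffering won't run out. Histidine pKa values fall by roughly 0.6 unit over this range, however, which could move neighbouring peaks. That gives a broad, gently curved change across the series, fitting a marked bend above 30 °C poorly. I would check an untagged sample only if the affected residues adjoin the tag. Faster solvent exchange on warming mainly weakens peaks, so it explains the bend poorly too.

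My reading is a local conformational change within a still-folded protein, most likely fraying of that helix end and loosening of its loop. A rough enthalpy of 100 kJ/mol would raise a minor state from 3% at 30 °C to about 20% at 47 °C, enough to give this curvature. These are the most temperature-responsive residues and reasonable candidates for a sensing region, although the spectra alone don't establish that function.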